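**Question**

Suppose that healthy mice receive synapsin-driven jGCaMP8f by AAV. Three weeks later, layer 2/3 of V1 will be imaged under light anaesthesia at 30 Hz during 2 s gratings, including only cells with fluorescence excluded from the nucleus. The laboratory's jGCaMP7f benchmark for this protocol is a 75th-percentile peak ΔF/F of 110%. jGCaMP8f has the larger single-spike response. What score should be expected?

**Model answer**

Overexpression is the usual concern, but the nucleus-filled cells that signal it are excluded.

More important is that both clues come from other circumstances: a different indicator and a different pattern of firing. Predictions made that way retain the magnitudes of their origins. Chemists thus overpredict pesticide destruction by copper granules when they reason from copper powder, probably because powder has much more surface.

Here the older sensor and the isolated spike both suggest 110% or more. That overshoots, and a successful preparation would be dismissed as a failure.

The expected score is about 45%, because jGCaMP8f gives roughly 0.4 times the jGCaMP7f peak under this protocol. This is an empirical ratio, which single-spike sensitivity cannot supply. Its brief peaks fall between frames, and rapid decay with a more linear response probably restricts build-up during spike trains. Multiply 110% by 0.4, keep neuropil correction, baseline and trial count unchanged, and remeasure the ratio if the stimulus or frame rate changes.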